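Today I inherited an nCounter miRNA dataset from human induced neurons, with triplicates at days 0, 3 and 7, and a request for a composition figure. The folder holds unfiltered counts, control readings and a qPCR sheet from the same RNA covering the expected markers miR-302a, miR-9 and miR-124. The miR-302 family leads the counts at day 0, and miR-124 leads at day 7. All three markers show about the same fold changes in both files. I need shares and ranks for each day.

These counts arise when tagged miRNAs hybridize to barcoded probes and the instrument tallies the barcodes. A share is one species' tally divided by the sum, so every percentage depends on the abundant species having registered.

That becomes a problem when a major miRNA gives no signal. The human v1 kit can do this with miR-124 in neurons, although the evidence is thin and does not establish anything about other versions. Leaving out a share f multiplies the remaining shares by 1/(1 − f). If an expected miRNA sat at background while qPCR showed plenty, I would have to estimate its counts from its qPCR ratio to well-measured miRNAs.

Here, though, miR-124 has the highest count at day 7, and its rise matches the qPCR. The panel is tracking it, along with the other expected markers. There is no failed reading to replace, so I will use the measured counts in the ordinary way.

First, I will review the lane quality flags and normalize each lane to its positive controls.

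Second, I will set background from the negative controls and apply one detection rule to all nine samples.

Third, I will sum the detected endogenous miRNAs within each sample, leaving the control and housekeeping probes out of the total.

Fourth, I will divide each miRNA's count by its sample's total and rank the results.

Fifth, I will average the shares over the three replicates for each day and plot them, showing the variation between replicates. The existing qPCR fold changes can go in a supporting panel.

The legend will call the values shares of detected miRNA counts, since I have no calibration against synthetic standards. The figure needs no further bench work, and I can start on it this afternoon.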